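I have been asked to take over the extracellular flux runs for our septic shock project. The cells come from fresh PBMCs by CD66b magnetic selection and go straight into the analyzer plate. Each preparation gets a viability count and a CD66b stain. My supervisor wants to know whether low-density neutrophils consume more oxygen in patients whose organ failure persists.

The natural first move is to confirm CD66b purity and normalize to cell number. But in sepsis these beads can also collect CD66b-low CD14⁺CD15⁻ monocytic cells, which pass that check. Their respiration would be credited to neutrophils. I will plot CD66b against CD14 for every product, including monocytes in my live singlet gate, and record both shares. For neutrophil claims, I will plate sorted CD66b-high CD14⁻ cells. How often the mixture matters is poorly established, so I need each patient's own measurement.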